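Anyone who checked a lab-grown retina two days after adding a morpholino might write the treatment off. These synthetic molecules make cells omit a chosen piece of RNA, and in flat cultures they work quickly. In mature retinal tissue, their effect can climb for a month, possibly because they enter slowly and then persist.

A bacteriologist can be fooled within a single day. The bare circle around a disk of the antibiotic meropenem suggests that nothing survived, but with some strains, colonies emerge there after a second night. The mechanisms differ, yet both observers have let speedy cases decide how long everything else is given.

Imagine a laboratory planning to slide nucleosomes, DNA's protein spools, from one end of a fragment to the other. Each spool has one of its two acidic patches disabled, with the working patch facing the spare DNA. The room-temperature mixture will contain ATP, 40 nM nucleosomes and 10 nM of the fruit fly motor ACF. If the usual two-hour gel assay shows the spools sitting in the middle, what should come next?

Here too, an altered specimen gets only the customary time, so a delay would look like a dead end. The middle position is the equivalent of the bare circle, and the missing colonies are spools that have yet to move on. ACF does carry these spools toward the far end, but when they outnumber it, that takes overnight to days. The probable reasons are that the motors tend to bind in pairs, leaving most spools unattended at any moment, and that they slow as the DNA ahead runs out. The laboratory might discard perfectly good nucleosomes.

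It should instead treat the centered band as a possible halfway stop. Repeat the reaction with further samples at 4, 17, 48 and 90 hours, keeping an ATP-free tube to reveal spontaneous drift. Beside it, run 100 nM ACF. Unlike extra morpholino, which soon turns toxic, extra motor is a practical shortcut to the likely destination. Trust a final position only when late samples, several-fold apart in time, agree with each other and with that faster reaction.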